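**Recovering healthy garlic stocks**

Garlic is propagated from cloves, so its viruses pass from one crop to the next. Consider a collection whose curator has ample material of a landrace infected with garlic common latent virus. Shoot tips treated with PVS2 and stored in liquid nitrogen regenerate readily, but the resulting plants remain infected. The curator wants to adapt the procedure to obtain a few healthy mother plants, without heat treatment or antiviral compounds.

Storage and virus removal make different demands on a tip. Storage favours generous cell survival, which probably includes infected cells bordering the meristem. For a persistent virus, PVS2 exposure is instead prolonged until only about 3–5% of frozen tips develop organized shoots. Chemical and osmotic injury may then act with freezing to destroy the infected cells, although this explanation is unconfirmed. Underexposure also depresses regrowth but does not bring the same benefit. Moderate overexposure and prolonged treatment without freezing are likewise inadequate.

The curator should freeze precultured tips after exposures spaced 15 minutes apart, initially around 135 minutes at 22°C, and adjust the range until a few percent regrow. The main batch must exceed ln(0.05)/ln(1−y) tips for a 95% chance of a clean plant, where y is the product of the regrowth and clean fractions. If y is 0.01, this means about 300.

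These settings have a narrow basis in potato and need checking in garlic. Every regenerant therefore undergoes RT-qPCR after three months, and negatives are reassessed after three months of greenhouse growth.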